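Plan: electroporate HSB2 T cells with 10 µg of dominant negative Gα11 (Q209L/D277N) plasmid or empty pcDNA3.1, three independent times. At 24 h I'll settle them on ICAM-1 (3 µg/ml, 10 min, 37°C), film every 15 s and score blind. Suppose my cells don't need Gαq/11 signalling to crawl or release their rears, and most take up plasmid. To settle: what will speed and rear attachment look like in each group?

The first thing to consider is what this mutant does inside a cell. Q209L alone makes Gα11 constitutively active, which could drive calcium and Rho signalling and alter rear retraction even in cells that normally do without the pathway. However, D277N switches its nucleotide preference from guanine to xanthine. Cells contain very little xanthine nucleotide, so the double mutant should remain largely empty and tie up Gq/11-coupled receptors instead of activating effectors. Substantial unwanted activation is therefore unlikely.

Extra G protein might also disturb migration in its own right, for example by sequestering Gβγ or occupying receptors shared with other G proteins, and empty vector would not control for that. To change your result, it would have to remove enough of those partners to limit crawling across much of the population. That is conceivable in the highest expressers, but a nucleotide-free subunit is not expected to be an efficient Gβγ sink, and your assay uses spontaneous crawling on ICAM-1 without an added chemokine. I would not expect a noticeable population effect at 24 h. Wild-type Gα11 would be a useful follow-up if a difference did appear. Electroporation itself may slow some cells, but both groups receive the same pulse and DNA load.

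On your assumptions, the two groups should look essentially the same. Cells should polarise, extend a leading edge and crawl at overlapping speeds, roughly 5 to 15 µm per minute among motile cells, depending on your culture. Their uropods should lift and follow normally, with occasional brief tethering in both groups and no excess of elongated cells or stuck tails with the dominant negative. Because most cells take up plasmid, that similarity would not simply reflect dilution by untransfected cells.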